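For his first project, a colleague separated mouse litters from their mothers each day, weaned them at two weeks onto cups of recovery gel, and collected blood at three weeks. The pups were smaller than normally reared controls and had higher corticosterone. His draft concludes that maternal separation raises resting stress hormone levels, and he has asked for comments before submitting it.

The gel may account for much of this rise. Low-protein, vitamin-free gels fed alone reduce weight and raise corticosterone, possibly through malnutrition, while separated pups on moistened chow stay near controls. He should check the composition sheet and, if the gel is incomplete, describe combined separation and nutritional stress. Because the evidence is limited to one strain, he should compare both diets against normally reared controls, using several litters each. Attributing the rise to separation also requires unseparated pups weaned early onto the same gel.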